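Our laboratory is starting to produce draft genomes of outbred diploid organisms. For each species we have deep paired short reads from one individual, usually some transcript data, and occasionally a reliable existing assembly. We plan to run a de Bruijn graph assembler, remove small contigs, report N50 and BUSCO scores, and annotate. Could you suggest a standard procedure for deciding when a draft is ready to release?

Build the procedure around mapping each sample's reads back to its assembly. From about 1% heterozygosity, a draft that shatters can grow by around half through redundant fragments while omitting part of the genome. Removing small contigs masks this, and BUSCO duplication can stay low because the copies are too broken to count.

Begin by recording the haploid size and heterozygosity implied by the raw k-mer spectrum. Then assemble under several settings, including consecutive values, since one small change can trigger failure. Record total length with minimum sizes of 200 bp and 1 kb. A large gap is a warning.

Now apply the main test. Map the reads, discard duplicates, call variants, and compute SNP count over sequence length. Where alleles occupy different contigs, each draws its own reads, so depth falls and SNPs disappear. Reject overlong drafts with depressed heterozygosity, and favor contiguous ones near the k-mer values.

Where you have a reliable reference of length R, align your draft of length A and find the fraction m of the reference that is absent. The share of your draft due to expansion is [A − R(1 − m)]/A.

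After annotation, tally predictions unsupported by transcripts or proteins, which shattering can multiply severalfold. For important gene families, compare length, depth, and heterozygosity against the matching regions of your best draft. Use 98% identity, count each reference base only once, and drop to about 80% when searching for collapsed paralogs. More length with less depth and heterozygosity points to expansion, and the opposite points to collapse. Reduced depth with raised heterozygosity can mean both, so look at the repeats.

Finish with functional enrichment tests between drafts of the same reads, all filtered at 1 kb, with false-discovery correction. Every significant difference is an artifact. Good contiguity and correct total length do not exempt a draft, because expansion and collapse can offset each other.

Support for this approach comes from few organisms and assemblers, so repeat the parameter search for every species. It is untested for inbred, haploid, long-read, or deliberately phased assemblies.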